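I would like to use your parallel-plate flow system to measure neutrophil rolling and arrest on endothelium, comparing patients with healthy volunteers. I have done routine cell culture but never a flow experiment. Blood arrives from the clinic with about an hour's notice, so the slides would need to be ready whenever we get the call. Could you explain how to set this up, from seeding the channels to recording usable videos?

I would keep a rolling supply of live slides, seeding twice weekly. Coat channels with fibronectin (20 µg/ml, one hour), add HUVECs at passage 2 to 5, about 1.5 million/ml for 0.4 mm channels, and feed daily. Use them within two or three days of confluence.

Activation with TNF (10 ng/ml) takes four hours, so stimulate slides on possible clinic mornings, staggering them to keep a four to six hour window. If that wastes too many, channels coated with E-selectin, ICAM-1 and CXCL8 support rolling and arrest, though they omit the endothelial contribution. Fixation makes endothelium stickier in some assays, so check rolling and arrest against live slides before relying on a fixed stock.

When blood arrives, isolate neutrophils by negative magnetic selection, keep them at room temperature and use within two hours. Resuspend at 1 million/ml in HBSS with calcium, magnesium, HEPES and 0.5% albumin. Prime the tubing with warm buffer and join connections liquid to liquid, because bubbles strip endothelium. At 37°C, rinse, then perfuse cells for five minutes at 1 dyn/cm², taking the pump rate from the slide maker's table.

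Using 10x phase contrast, record at least five preset central fields for 30 seconds each at 10 frames per second or more. Score rolling, velocity and arrest (stationary for ten seconds) blind. Practise with healthy blood first, include an unstimulated channel, and match anticoagulant and processing delay between groups.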